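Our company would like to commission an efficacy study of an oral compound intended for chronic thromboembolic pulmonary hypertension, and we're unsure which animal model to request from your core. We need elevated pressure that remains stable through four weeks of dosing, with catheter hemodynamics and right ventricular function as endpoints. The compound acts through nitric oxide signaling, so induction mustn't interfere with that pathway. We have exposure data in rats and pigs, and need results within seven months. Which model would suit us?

Request the pig model combining left pulmonary artery ligation with about five weekly cyanoacrylate embolizations of the right lower lobe. It produces persistent, moderate hypertension, typically around 25–35 mmHg, with right ventricular remodeling. The unobstructed lung also develops small-vessel disease, giving your compound something to act on. Specify no L-NAME, a nitric oxide synthase inhibitor used in some pig microsphere protocols.

For severe hypertension without surgery or drugs, consider plugging the large arteries with 15 cm strands of size 0 silk, 15–30 in each of three weekly catheter sessions (left, right, left), sparing the right cranial lobe. This pig model is less established, causes foreign-body inflammation and risks fatal right ventricular failure during induction. Stability beyond the first month is uncertain, so it needs a pilot covering your dosing window.

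I'd plan on eight to ten evaluable animals per group, refined by a power calculation, and induce about 25–30% extra. Randomize only after two catheterizations two weeks apart confirm stable pressure. Make pulmonary vascular resistance the primary endpoint, since improved cardiac output can mask a pressure response, and add blinded echocardiography and systemic pressure. Measure at trough to help separate sustained benefit from acute vasodilation, and include riociguat as a comparator if affordable.

Allow two months for approvals and supply, two for induction and stabilization, one for dosing and one for analysis. That leaves just a month for staggering animals, so confirm surgical slots now.

If budget is limiting, repeated microsphere embolization in rats is cheaper and better for dose ranging, but pressure can drift back, so it needs a stability pilot. Adding SU5416 makes it more durable, but blocks VEGF signaling upstream of endothelial nitric oxide production, which conflicts with your requirement.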